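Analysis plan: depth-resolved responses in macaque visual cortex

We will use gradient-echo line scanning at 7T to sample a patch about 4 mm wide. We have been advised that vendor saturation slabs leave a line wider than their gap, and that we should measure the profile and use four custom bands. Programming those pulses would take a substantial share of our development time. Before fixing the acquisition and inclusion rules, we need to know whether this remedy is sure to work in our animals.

Expectation. It is not guaranteed. In human gradient-echo imaging at 7T, two vendor slabs leave a line wider than their gap, by an amount that depends on the set-up, and closing the gap costs signal within the line. Four custom bands give about 4 mm and largely suppress leakage in human motor cortex on a Siemens 7T Terra. For macaques, we will assume excess width and treat that recipe as a starting point.

Procedure.

1. We will set the minimum usable centre signal in advance, then shim and adjust transmit voltage at the target.
2. We will acquire phase-encoded FLASH with and without saturation (0.39 × 0.39 × 3 mm, TE/TR 25/250 ms, 15°).
3. From the average of ten central profiles, we will measure full width at half maximum, leakage outside that width and retained centre signal. These measurements govern inclusion, because all residual signal across the slice enters the line once phase encoding is off.
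4. Before programming anything, we will profile vendor slabs at +4 mm and step down, entering overlap only while centre signal meets our minimum.
5. The custom scheme will have two inner bands 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°) and two outer bands (120 mm thick, time-bandwidth product 2.7, 3.8 ms, 120°). The Shinnar–Le Roux design will use 256 samples, maximum phase, 0.01% passband ripple, 0.1% stopband ripple and root flipping.
6. We will check residual fat and SAR before disabling phase encoding. The scheme roughly triples SAR, reaching the limit near a TR of 200 ms in humans.

Decision. We expect the vendor slabs to lose too much centre signal before reaching 4 mm. On that result, we will program the four bands, adjust them using steps 2 and 3, and analyse runs whose measured line fits the patch.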